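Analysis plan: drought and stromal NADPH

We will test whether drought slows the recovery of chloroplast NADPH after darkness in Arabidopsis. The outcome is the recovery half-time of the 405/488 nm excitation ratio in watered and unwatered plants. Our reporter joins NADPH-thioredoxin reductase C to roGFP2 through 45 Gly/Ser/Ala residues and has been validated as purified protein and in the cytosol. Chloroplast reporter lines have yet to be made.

Half-times will be analyzed only from lines with confirmed chloroplast localization. Adding a transit peptide alone is insufficient, because the 45-residue linker can prevent chloroplast accumulation despite working elsewhere. Our primary construct will therefore carry a 30-residue linker, which preserves the NADPH response, and the pea ferredoxin-NADP+ reductase transit peptide. Since support for this length is qualitative, we will image both lengths, with identical transit peptides, against chlorophyll fluorescence before raising stable lines. Shortening takes priority over alternative peptides or linker compositions. The inactive control will share the selected linker.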